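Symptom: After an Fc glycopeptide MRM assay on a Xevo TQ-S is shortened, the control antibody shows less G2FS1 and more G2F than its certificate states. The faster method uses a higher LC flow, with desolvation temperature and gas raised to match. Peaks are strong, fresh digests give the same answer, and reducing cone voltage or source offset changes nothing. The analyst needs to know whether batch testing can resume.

Action: Hold testing. Harsher drying can remove sialic acid regardless of cone or offset. Inject pure G2FS1 glycopeptide and calculate F = D/(D + P), where P is its area and D is the coeluting G2F area. Vary desolvation temperature, gas flow and capillary voltage together in a factorial with repeated center points, starting near 400 °C, 400 L/h and 3 kV. Expect heat and gas to matter most, though evidence across peptides is thin. Select minimal F with adequate signal, and remeasure F whenever the faster flow demands more gas.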